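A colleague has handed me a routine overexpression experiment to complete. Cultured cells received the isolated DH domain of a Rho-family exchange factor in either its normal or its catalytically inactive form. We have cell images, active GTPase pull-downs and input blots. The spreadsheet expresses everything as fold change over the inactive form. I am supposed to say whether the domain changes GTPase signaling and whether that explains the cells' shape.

The spreadsheet assumes that the inactive fragment does nothing, so I should first list what it still binds. If it takes up a substrate or activator, signaling should fall. If it takes up an inhibitor, signaling should rise. DH domains do bind an inhibitor, active non-muscle myosin II. An excess of dead domain could push endogenous Dbl-family GEFs off myosin and raise Cdc42-GTP.

The essential repair is therefore a tag-only control, run alongside both fragments. My measure will be pulled-down GTPase over total GTPase, divided by that same ratio for the tag. If the fragments give similar increases at matched expression, I will suspect a noncatalytic mechanism. The current spreadsheet would report that outcome as no change.

I will measure Cdc42 and Rac1, because cell types differ in which responds. Growth factor exposure and harvest times must match too, as nerve growth factor can briefly dissociate the complex within about ten minutes.

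To look for displacement, I will immunoprecipitate the endogenous GEF with an antibody recognizing a site outside its DH domain. There should be less myosin IIB for each unit of GEF recovered. Separately, I will try 50 µM blebbistatin for 30–60 minutes to see whether releasing GEFs without a fragment also activates the GTPase.

Lost binding could still be a consequence, since active Cdc42 breaks up the complex, apparently via PAK1 and myosin heavy chain phosphorylation. I will check whether displacement remains with dominant negative PAK1 and whether GEF depletion weakens activation. One knockdown may miss it if several GEFs are freed.

The evidence is narrow and not every lab agrees, so I need my own measurements before attributing the shapes to this. I would not carry the expectation over to cells where myosin holds little GEF, or to a full-length dead GEF, which may be dominant negative.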